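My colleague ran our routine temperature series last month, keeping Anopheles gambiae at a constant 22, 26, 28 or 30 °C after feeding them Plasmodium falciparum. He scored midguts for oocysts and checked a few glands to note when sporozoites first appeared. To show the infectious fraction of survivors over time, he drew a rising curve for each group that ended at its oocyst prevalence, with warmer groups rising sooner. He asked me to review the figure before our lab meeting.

The main problem is the height of the hottest curve. Ending it at oocyst prevalence assumes that every established infection reaches the glands. That is nearly true in moderate warmth, but above 28 °C many fail, perhaps because oocysts are cleared or never burst. At 30 °C, expect roughly six in seven to fail. Seeing sporozoites early offers no reassurance, because the few successful infections develop quickly.

He should redraw each curve as O × C × F(t), where O is oocyst prevalence, C is the share of those infections that ever reach the glands, and F(t) is the share of successful infections completed by day t. For the meeting, he can borrow C of about one seventh at 30 °C and show the uncertainty in both O and C. A curve ending at 70% would then end near 10%.

That borrowed value has little replication behind it. Next time, he should dissect 10–60 sets of glands daily until each curve flattens, and estimate C at each temperature as the plateau divided by O.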